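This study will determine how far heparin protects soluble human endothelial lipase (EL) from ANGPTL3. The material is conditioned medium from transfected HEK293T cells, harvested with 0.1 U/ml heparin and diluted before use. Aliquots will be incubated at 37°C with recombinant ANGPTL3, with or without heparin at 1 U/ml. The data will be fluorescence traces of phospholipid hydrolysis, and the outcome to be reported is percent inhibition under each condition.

Each trace reflects the enzyme that has survived both spontaneous inactivation and any inhibitor. Heparin can alter both processes. It blocks ANGPTL3, yet it can also bring EL's half-life down from approximately 25 minutes to 15. Fully protected enzyme could therefore appear about 40% inhibited at 30 minutes if compared with untreated EL, even after normalization to time zero.

The primary outcome will accordingly be 1 − (activity with ANGPTL3 / activity without ANGPTL3), with both terms taken at the same incubation time and heparin concentration. It will be obtained as follows.

1. We will calculate carryover from the harvest, equalize it, and dilute it to 0.008 U/ml or less, where it is not expected to affect ANGPTL3 inhibition. A heparin-free harvest will show whether it affects stability.
2. Every preparation will supply four arms: no addition, heparin, ANGPTL3, and both. Heparin will go in first, because it cannot undo established inhibition.
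3. Mixtures will stay cold until transfer to 37°C and will be sampled at 0, 5, 10, 20, 30 and 60 minutes. Activity will be the linear slope at room temperature, minus the blank.
4. We will regress ln(activity) on time, omitting values near background, and compare half-lives, calculated as −ln(2)/slope, within preparations. For curved plots, we will interpolate the time to 50% activity.
5. One control aliquot will receive heparin only at reading. An immediate decrease will be treated as possible assay interference.

Protection will be judged complete if the two heparin curves coincide while ANGPTL3 clearly inhibits without heparin. Both heparin curves are expected to fall faster than untreated EL. Because the planning half-lives have limited support, all calculations will use our measured baselines, and conclusions will be confined to soluble EL at this dose.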